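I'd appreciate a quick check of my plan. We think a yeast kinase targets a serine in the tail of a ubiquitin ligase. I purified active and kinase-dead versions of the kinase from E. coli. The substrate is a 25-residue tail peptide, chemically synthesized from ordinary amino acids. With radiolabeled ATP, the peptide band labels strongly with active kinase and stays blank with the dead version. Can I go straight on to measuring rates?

Yes, you can. Substrates need more care when they are purified from cells, including E. coli, because host kinases may already have filled the sites you hope to label. Only your kinase came from bacteria. Your peptide was synthesized without phosphate, so its sites start empty and it needs no phosphatase pretreatment.

Run time courses at several peptide concentrations, subtract the kinase-dead background, and convert peptide counts to moles using the ATP's specific activity. Fit initial rates from the linear range. Use an alanine-substituted peptide to check the site, and test the full-length ligase separately.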